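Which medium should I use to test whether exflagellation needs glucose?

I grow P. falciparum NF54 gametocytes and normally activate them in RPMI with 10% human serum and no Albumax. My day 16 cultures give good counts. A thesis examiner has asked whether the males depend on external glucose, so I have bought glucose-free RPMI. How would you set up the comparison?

Most people would swap in the new RPMI, then drop the serum on realising that it contains glucose. Unfortunately, serum-free exflagellation is erratic even with plenty of glucose, apparently for lack of an unidentified serum component. You lose your dependable positive control.

Use 0.1% human serum throughout instead. At about 5 mM glucose in serum, this contributes 5 µM, whereas 10% contributes 500 µM. The response is half-maximal around 100 µM and saturated around 300 µM.

1. Add 10 µL serum per 10 mL buffered, glucose-free RPMI. Divide it, and supplement one half with 2 g/L glucose.
2. Wash mature gametocytes three times at 37°C in their assigned medium, including the serum. Work quickly and time both arms equally, since ATP drops substantially within about 20 minutes without glucose.
3. Activate in that medium at room temperature with 100 µM xanthurenic acid.
4. Count centres at 20 minutes, relative to the same culture with glucose and 10% serum. Ignore cells that merely round up, because starved males do that too.
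5. Estimate background as serum fraction × serum glucose + culture glucose × rⁿ, where r is the fraction of medium left after each of n washes. It should be far below 100 µM.

The 0.1% figure comes from limited work on one strain, so calibrate your pool. Titrate serum from 10% down to 0.1% and zero, with and without glucose, in at least three independent cultures. One good serum-free run cannot show consistency. Pick a level that reliably matches the control with glucose and gives no centres without it.

At that level, titrate glucose from 0 to 0.1 g/L, fit a four-parameter curve and confirm that your background sits well below the rise. Finally, restore glucose to a deprived sample at activation to check for washing damage. None of this establishes that 0.1% serum supports prolonged culture or gamete fertility.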